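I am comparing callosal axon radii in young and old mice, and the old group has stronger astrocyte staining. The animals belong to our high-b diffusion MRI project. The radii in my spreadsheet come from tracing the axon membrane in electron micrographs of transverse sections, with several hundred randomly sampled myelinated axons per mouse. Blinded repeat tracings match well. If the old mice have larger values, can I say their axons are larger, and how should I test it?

You can, for the myelinated axons you sampled. Astrocytes would be a concern if the radii were inferred from strongly diffusion-weighted signals. Water in thick glial processes can raise both spherical mean and spherical variance estimates, usually the former more, so those two need comparing however repeatable they are. Your values come from outlines of individually identified axons. Neighboring astrocytes contribute nothing to those outlines, and ordinary morphometry is appropriate.

Convert each enclosed area A into an equivalent radius, r = √(A/π). Apply the same rule for excluding oblique profiles to both groups, and confirm that fixation and callosal sampling location were matched.

Then calculate a mean radius for each mouse and compare ages with Welch's t-test, or fit a mixed model with mouse as a random effect. The animal is the independent unit, however many axons you traced. Report the difference with its confidence interval, and plot the distributions, since losing small axons also raises the mean. A clear upward shift can be described as larger average axon caliber.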